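Does a procedure make only the change we ask of it? Hot thiolate, used to strip methyl groups from two sulfurs on linked benzene rings, can instead expel one sulfur and close a new ring, possibly because that ring is aromatic. The product's NMR spectrum resembles the intended one.

Similarly, a cell lysate used to make a protein can also attach phosphates to it. In a later degradation assay, these hasten its conversion to a protected form, so too little seems degradable. In both cases, unrequested chemistry replaces the expected molecule with a relative.

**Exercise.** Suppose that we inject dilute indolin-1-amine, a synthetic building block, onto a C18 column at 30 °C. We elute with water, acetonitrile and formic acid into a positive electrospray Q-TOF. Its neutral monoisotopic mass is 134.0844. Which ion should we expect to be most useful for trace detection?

**Solution.** Again a susceptible molecule meets reactive conditions, which may change it further than intended. Electrospray corresponds to the thiolate or lysate, and oxidation to the side reaction. The protonated amine could therefore read low or be missed.

Its methylated relative, indapamide impurity C, can appear mainly as [M+H−2H]⁺ at 147.0917, with little 149.1073, though where it oxidises is unsettled. Our compound is untested, so give 135.0917 and 133.0760 equal standing. Extract both at ±0.003 Da from fresh standard in spiked matrix, and choose by reproducible signal-to-noise ratio. Since protonated indol-1-amine also gives 133.0760, establish identity by retention time.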